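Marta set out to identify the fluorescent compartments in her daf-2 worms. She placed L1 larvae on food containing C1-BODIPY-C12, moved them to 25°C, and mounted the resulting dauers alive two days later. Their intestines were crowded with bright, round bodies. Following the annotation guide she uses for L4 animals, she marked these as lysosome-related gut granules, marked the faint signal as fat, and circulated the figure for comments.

The main label is probably wrong, because what this dye highlights depends on stage. Marta's guide suits late non-dauer larvae. In daf-2 dauers that have just formed, most bright, round bodies are lipid droplets. The stockpiling of triglyceride before dauer may explain the difference, though that mechanism is untested.

She should grow daf-2; glo-4 worms, which lack gut granules, beside her original strain. Both need dye from L1 and imaging on dauer day 0 at the same settings. An L4 control would not answer the question. If the bodies remain in the double mutant, granules account for little of the signal. If they disappear, her first reading was probably right, and she should assess droplets in fixed animals.

For positive confirmation, she can check that fixed BODIPY staining gives the same pattern. If both checks support droplets, the legend should read "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers fed dye from L1". This visual comparison justifies saying "most", but it cannot supply a percentage.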